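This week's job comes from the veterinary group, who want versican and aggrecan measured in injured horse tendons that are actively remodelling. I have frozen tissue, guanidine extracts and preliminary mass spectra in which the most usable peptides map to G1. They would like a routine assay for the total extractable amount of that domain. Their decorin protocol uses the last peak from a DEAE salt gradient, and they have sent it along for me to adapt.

A quick measurement of that last peak could make a heavily cleaved tendon look poor in G1. Decorin is retained by its glycosaminoglycan chain, whereas G1 that has been cut free of such chains elutes sooner. In aneurysmal aorta, this loss overwhelms an overall proteoglycan enrichment of about threefold. G1 ends up weaker than in the extract, G3 tends to strengthen, and protein totals can obscure both.

I cannot assume the same balance in horse tendon, so I need a pilot with injured and sound tissue. I will hold back some dialysed extract, collect the flow-through and the early and late peaks, and give them all the same deglycosylation and trypsin treatment. After loading equal peptide amounts, I will calculate late-peak-to-extract ratios separately for G1 and G3.

The column helps only when a domain's recovery exceeds total protein recovery. If I kept a fifth of the protein and a tenth of the G1, its signal would halve. I will also blot for cleaved G1 across the fractions. For the total they requested, I will use unfractionated extract.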